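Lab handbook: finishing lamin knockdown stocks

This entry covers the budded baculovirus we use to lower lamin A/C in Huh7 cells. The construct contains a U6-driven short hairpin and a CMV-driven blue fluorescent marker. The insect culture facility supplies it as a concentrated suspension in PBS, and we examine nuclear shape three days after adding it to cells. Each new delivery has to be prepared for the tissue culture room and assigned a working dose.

Concentrated virus should be kept away from filters when its job is to carry soluble protein inside the envelope, because that delivery can fail despite a healthy titre. This construct's hairpin and marker are both transcribed in the recipient cells. Only DNA has to get there, so standard finishing applies.

1. Filter the suspension through 0.45 µm PVDF. This removes debris and many contaminants at little cost to gene transfer.
2. Aliquot aseptically and set up a contamination culture, because filtration cannot promise sterility.
3. Refrigerate two weeks' supply and bank the rest in 5% glycerol at −80 °C, to avoid repeated thawing.
4. Centrifuge serial dilutions onto HEK293T cells at 600 × g for 30 minutes to aid transduction. Score blue cells by cytometry at 24 hours, once the marker is expressed.
5. Divide a tenth of the cell number by the stock volume in mL that gives 10% positives, to obtain transducing units per mL.
6. Dose from that figure, since marker and hairpin share a genome, and verify knockdown by western blot.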